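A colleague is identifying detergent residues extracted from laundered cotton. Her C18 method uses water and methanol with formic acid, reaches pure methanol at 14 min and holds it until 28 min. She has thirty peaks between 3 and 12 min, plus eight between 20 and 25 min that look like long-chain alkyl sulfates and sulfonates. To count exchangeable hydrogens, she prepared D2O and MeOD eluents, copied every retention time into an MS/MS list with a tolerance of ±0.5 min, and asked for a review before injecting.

The list should work for the thirty early peaks, but it could miss all eight late ones. In deuterated eluents, surfactants with a polar head and a long apolar tail that normally leave during the methanol hold can elute much earlier, by up to about 10 min. They bunch into sharper peaks near the gradient's end, so her late windows could open after the compounds have gone. She should revise the method as follows.

1. Label each peak by its likely structure and by whether it normally elutes in the gradient or the hold.
2. Start the gradient peaks at about ±0.4 min.
3. Most importantly, open every late window at 12 min and keep it open beyond the normal retention time, here to about 26 min. Look first between 14 and 17 min. The later part is still needed because some compounds do not move.
4. For n hydrogens on O, N or S in the neutral molecule, add (n−1) × 1.00628 to the normal negative ion to get [M−D]⁻, or (n+1) × 1.00628 to the normal positive ion to get [M+D]⁺. Isolate about 1 m/z, and remember that carbon-13 lies only 0.0029 Da below one deuterium shift.
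5. Keep the inclusion list, since signals roughly halve on average and weak negative ions may vanish. Sharpened late peaks may nevertheless be taller.
6. Run standards, including late surfactants, in both eluents. Plot deuterated against normal retention, and narrow the gradient and hold windows separately.
7. Confirm each pair by accurate mass, corresponding fragments and consistent movement of homologues. Fragments can acquire deuterium in the collision cell even from an undeuterated precursor.

If a late peak seems absent, she should search the earlier full scans before lengthening the run. The evidence for this shift is narrow and its mechanism unsettled, so her standards must establish its direction and size on her column.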